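Radiocarbon matching is meant to verify fish ages counted from ear-stone rings. The stone's core is dated against a reference that declines after about 1980. A coral reference can read higher than local fish, possibly because of its surroundings, making birth years too late and the fish too young.

Vessel-tracing software is meant to count branches. Trained on chick membranes and eye photographs, it can draw one thick vessel in fluorescent skin images as a mesh, possibly because the width and texture are unfamiliar. Counts then run far too high.

Both tools treat a new subject as though it were their calibration material.

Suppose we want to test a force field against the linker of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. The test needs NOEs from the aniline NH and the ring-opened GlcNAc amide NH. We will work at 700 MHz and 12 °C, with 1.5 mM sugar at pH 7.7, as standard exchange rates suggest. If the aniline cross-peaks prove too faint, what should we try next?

Here too an outside standard supplies a number, which will reflect that standard's chemistry whether or not ours shares it.

| Calibration source | New subject | Error |
|---|---|---|
| Coral | Local fish | Ages too low |
| Membrane and eye images | Skin vessels | Counts too high |
| Typical NH groups | Linker NH pair | pH too low |

Trusting the rates, we would avoid going above pH 9 to protect the amide, and might abandon a feasible test. The analogies cannot supply the direction of this error, which is a fact about this compound: its reported optimum is pH 9.4, and the amide remains usable there.

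- Move the pH next. In 95% H2O/5% D2O at 12 °C, survey pH 6 to about 10 by 1D spectra, concentrating points above 8.5.
- Track each linker NH separately, and repeat the NOESY where the fainter one is best.
- Compare proton and carbon shifts with those at pH 6. Use the restraints to judge a neutral-pH simulation only if the differences are negligible.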